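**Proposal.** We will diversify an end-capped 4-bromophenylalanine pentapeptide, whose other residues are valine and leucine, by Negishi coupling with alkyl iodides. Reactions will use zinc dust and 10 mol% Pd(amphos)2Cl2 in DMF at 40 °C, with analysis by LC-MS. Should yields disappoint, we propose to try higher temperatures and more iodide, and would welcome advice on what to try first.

**Review.** Both fallbacks assume that the substrate is in solution, although nothing in its side chains is polar. A reactant that remains largely solid has little access to the catalyst, which probably lets competing reactions gain ground. This peptide may be such a reactant in DMF, so you could exhaust it on hotter runs and abandon a workable coupling.

Hydrophobic bromotryptophan peptides that dissolve badly in DMF give low conversion and heavy debromination. Their coupling tolerates DMSO, and works better in a DMF-rich mixture than in DMSO alone. For bromophenylalanine this is only a suspicion, so make the first fallback a test of it. Inspect dissolution at working concentration, then run neat DMF beside 3:2 DMF/DMSO with everything else fixed. Integrate product, bromide and debrominated peptide separately. If solubility is limiting, the mixture should give more product and less debromination.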